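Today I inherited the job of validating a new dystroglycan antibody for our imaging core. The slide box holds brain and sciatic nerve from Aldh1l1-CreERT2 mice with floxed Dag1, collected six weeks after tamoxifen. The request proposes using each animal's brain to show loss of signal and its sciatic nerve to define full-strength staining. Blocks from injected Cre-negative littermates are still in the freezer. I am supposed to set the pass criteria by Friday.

I need those littermate blocks for my positive standard. This driver can reduce a floxed protein in tongue nerves, where Schwann cells express Aldh1l1. Schwann cells make dystroglycan, so a weak sciatic signal could make me reject a good antibody. The evidence covers just one protein in tongue, which means I must check sciatic nerve myself.

I will stain it for Aldh1l1 with S100 and, if we have reporter tissue, count labeled SOX10-positive cells. Then I will locate fascicles by neurofilament, measure glial dystroglycan minus background, and compare genotypes using animal means.

I should not demand a blank nerve either. Roughly 1 − f × r × (1 − 2^(−t/h)) of the signal should survive, given Schwann cell share f, biallelic deletion fraction r, time since deletion t and half-life h.

Because the antibody is itself on trial, PCR for the excised allele in nerve will settle whether recombination occurred, with brain confirming induction. Friday's criteria will define full-strength staining from Cre-negative tissue only.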